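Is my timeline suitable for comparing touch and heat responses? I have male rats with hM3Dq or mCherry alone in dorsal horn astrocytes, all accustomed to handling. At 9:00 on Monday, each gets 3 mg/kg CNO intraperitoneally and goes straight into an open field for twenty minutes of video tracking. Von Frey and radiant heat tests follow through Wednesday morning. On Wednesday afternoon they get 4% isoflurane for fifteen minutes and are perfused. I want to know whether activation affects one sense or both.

Best answer: Yes, run it as written and use a standard comparison between groups.

The timing of anesthesia matters in this field when it covers the first minutes after CNO. Signals from touch and movement in that period appear to determine whether astrocyte activation strengthens or weakens nociceptive synapses, so a rat dosed while unconscious may never become hypersensitive. Your rats spend that period walking around an open field. Their isoflurane comes after the last behavioral measurement and cannot affect it. You have no need for extra dosing groups or nerve stimulation.

I would proceed like this:

1. Collect baselines for both tests before Monday, with the tester blind to vector.
2. Give both groups CNO as planned, mixing their order and handling them alike. The mCherry rats account for injection stress and effects of the drug unrelated to the receptor.
3. Test at roughly 1.5, 4.5, 24 and 48 hours. Let the rats settle in the enclosures first, and keep the order of the two assays consistent.
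4. Subtract each rat's baseline from its later values, separately for mechanical threshold and heat latency.
5. At every time point, subtract the mean mCherry change from the mean hM3Dq change. Report that difference with a confidence interval, and analyze the time course with a model that accounts for repeated measurements from each rat.
6. Use the perfused cords to verify that the receptor is in astrocytes of the correct segments, applying exclusion rules you set beforehand.

The likely pattern is a lower mechanical threshold that recovers in around two days, with little or no change for heat. The evidence behind that expectation is limited, so let your own intervals decide. In particular, claim that heat is spared only if its interval excludes a change you would consider meaningful. Keep your conclusion to acute activation in males, since that is what you are testing.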